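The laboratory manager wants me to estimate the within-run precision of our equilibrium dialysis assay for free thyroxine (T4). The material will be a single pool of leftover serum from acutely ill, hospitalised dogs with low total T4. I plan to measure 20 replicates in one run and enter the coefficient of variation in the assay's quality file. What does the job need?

Run the replicates and calculate the ordinary coefficient of variation. That is all I need here.

The source of the serum did make me pause. Sick dogs with low total T4 can have low dialysis free T4 without being hypothyroid, at rates that differ between laboratories. If I were diagnosing the donors, I would check our own figures for that subgroup and ask for retests after recovery. But I am measuring how closely repeated readings of one pool agree. No dog's thyroid status will be inferred, and a low pool is useful because precision matters at that end of the range.

These are my steps.

1. I'll write down our acceptance limit for this concentration beforehand, so the result cannot influence it.
2. I'll prepare enough serum for 20 dialysis cells plus spare, leaving out specimens that fail our usual quality criteria, and mix it gently but thoroughly.
3. I'll confirm that the pool lies within the measuring range, because readings below the reporting limit cannot give a usable standard deviation.
4. I'll dialyse 20 separate aliquots together, under our standard time and temperature. Reading one dialysate 20 times would miss the variation contributed by dialysis.
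5. I'll assay all the dialysates in one run, with one reagent lot, one calibration and the routine controls.
6. I'll inspect the values in run order for drift, and exclude a value only for a documented technical fault.
7. I'll calculate the mean and the sample standard deviation, SD = √[Σ(x − mean)² / (n − 1)]. The coefficient of variation, as a percentage, is 100 × SD / mean.
8. I'll report it with the mean and the number of replicates, and compare it with the limit.

I'll book the run as planned and use the pool I was offered.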